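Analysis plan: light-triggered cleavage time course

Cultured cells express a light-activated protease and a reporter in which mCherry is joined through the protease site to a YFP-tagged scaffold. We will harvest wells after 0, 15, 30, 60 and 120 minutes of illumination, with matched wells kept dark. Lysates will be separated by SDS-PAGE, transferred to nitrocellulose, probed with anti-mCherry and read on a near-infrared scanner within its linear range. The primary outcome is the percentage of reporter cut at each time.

The mCherry band ratio will be treated as a possible large underestimate until validated. The ratio P/(P + U), where P is product signal and U is uncleaved signal, assumes equal signal per molecule. Free mCherry can be detected so poorly that the result is five to nine times too low. A linear scanner offers no protection, because it reads only the antibody bound to the membrane.

1. We will probe the same lysates with anti-GFP, which recognizes YFP, and calculate cleavage separately for each antibody. Disagreement will be taken as evidence of bias. Agreement will count for less if the fragments are similar in size, since both could be lost alike.

2. We will load illuminated samples and a verified uncleaved control equally and calculate f = 1 − U(illuminated)/U(control). This compares one species with itself, but it is imprecise when little has been cut and includes nonspecific degradation. Precursor loss far exceeding product gain will flag under-detection.

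3. If complete digestion is achievable, every membrane will carry equal amounts of fully cleaved and uncleaved reporter. We will calculate k = P(fully cleaved)/U(uncleaved) and report f = P/(P + kU) as the primary outcome. If k is near 1, the simple ratio will suffice.

4. We will measure FRET in parallel wells, which requires no transfer, and scale its loss between uncleaved and fully cleaved controls.

Evidence for this bias is limited to a narrow set of blotting conditions, and poor transfer is only a proposed cause. We will therefore measure k on our own system. If none of these checks can be completed, we will report the product's share of mCherry signal, use it only to describe the broad time trend, and state that actual cleavage may be much higher.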